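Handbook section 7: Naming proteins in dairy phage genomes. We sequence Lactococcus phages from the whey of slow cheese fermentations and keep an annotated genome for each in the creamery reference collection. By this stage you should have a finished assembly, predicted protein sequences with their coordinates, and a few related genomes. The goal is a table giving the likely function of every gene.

Most people would copy each protein's best PHROG label and search structures only for the unknowns. That lets a misnamed family through in every genome carrying it, because the match score says nothing about the accuracy of the name. Steps 2 to 5 catch such errors.

1. Build profiles with HHblits against UniRef30 and compare them with PHROG. Require a probability of at least 80% and an E-value of at most 1e-4. This establishes family membership.
2. Scan the whole table for normally single roles that appear twice, since one label may be wrong. Given two small terminases, favor the one beside the large subunit and investigate the other.
3. Search every profile against pdb70, because confidently named proteins need independent evidence too. Consider hits with probability above 80% and E-value below 1e-3. Inspect coverage, since one small domain cannot establish a whole protein's function.
4. Read the neighboring genes and ask which candidate function fits their pathway, because genes that work together often cluster.
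5. Replace the label when structure and context agree on an alternative, however strong the family match. Record the original name, release and evidence so that others can retrace the decision. Write "uncertain" if the evidence conflicts or is uninformative.
6. Confirm that the arrangement recurs in relatives and that another gene fills any essential role you removed. Matching labels in relatives do not count, since they may share one source.
7. Keep labels that fit. Phage genomes are mosaic, so odd position alone is insufficient for rejection.

The model for an override is phrog_800, called "terminase small subunit" in September 2021. In Kuttervirus it is distant from the terminase pair, has nucleotide metabolism neighbors and matches deoxynucleoside kinase structures, so it is probably a kinase. That inference is computational and does not tell us how common wrong labels are. Check your own release, which may differ.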